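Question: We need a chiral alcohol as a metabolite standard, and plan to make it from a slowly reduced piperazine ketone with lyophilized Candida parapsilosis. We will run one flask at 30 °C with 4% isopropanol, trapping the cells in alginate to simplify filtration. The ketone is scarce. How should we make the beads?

Best answer: You have yet to choose a gelling ion, and it will stay beside your catalyst throughout the reaction. Whatever holds a support together can also influence enzyme activity or the passage of substrate. Fast reactions can hide this by finishing anyway, whereas slow ones expose it.

Your ketone is slow, so reaching for calcium out of habit could leave scarce material unreduced. With this yeast, fresh zinc beads can take sluggish ketones substantially further, even those bearing amines. Zinc may support its zinc-dependent reductase, though that is untested.

Since zinc's weakness appears on repeated reuse, try it first for your single flask. Drip cells in about 1.3% alginate into chilled 2% w/v zinc chloride, cure for 12 hours, and wash three times with 50 mM Tris, pH 7.5. Check conversion and enantiomeric excess against a small calcium batch before committing the rest.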